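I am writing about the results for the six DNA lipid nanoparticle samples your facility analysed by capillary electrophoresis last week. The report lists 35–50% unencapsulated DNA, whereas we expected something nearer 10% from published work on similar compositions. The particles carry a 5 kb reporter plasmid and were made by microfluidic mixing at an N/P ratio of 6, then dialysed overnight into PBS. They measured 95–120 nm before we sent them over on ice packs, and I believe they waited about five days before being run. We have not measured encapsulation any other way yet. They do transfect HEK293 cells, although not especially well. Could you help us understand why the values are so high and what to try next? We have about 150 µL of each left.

Much of this DNA may really be exposed, since large plasmids can be harder to package than RNA, but we should also check our measurement. Under the normal polarity and pressure used for mRNA, free plasmid can overlap the stained particles and inflate the result. Comparing peak areas without standards also reads high, because encapsulated DNA stains weakly. I will check how yours were run and calculated. Published figures usually come from dye exclusion on fresh particles, so they may not be comparable with ours.

The quickest check is PicoGreen with and without 0.5% Triton X-100, using standards in each buffer. About 10 µL per sample is plenty. Include a fresh batch if possible.

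If both old and fresh particles read high, look at the formulation. Confirm that the DNA buffer is near pH 4, then compare N/P 6, 8 and 10 at a 3:1 aqueous to ethanol ratio and dialyse promptly. Dialysis will not remove free plasmid.

If only the old samples read high, suspect storage, particularly freezing against the ice packs. Growth beyond 95–120 nm would support this. Ship the next batch insulated from the packs and arrange a run within 48 hours.

If PicoGreen gives about 10%, our method is probably overestimating, through overlap, calibration or release of loosely bound DNA during separation. We should then rerun 20 µL, intact and lysed, in a neutral-coated capillary with reversed polarity and pressure, which should bring free DNA out ahead of the particles. Please send some naked plasmid for standards and a spike to confirm the peak.

If the results remain ambiguous, DNase digestion, stopped with EDTA before lysis, will show how much is protected. Modest transfection is common even with well-encapsulated plasmid, so it does not settle the question.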